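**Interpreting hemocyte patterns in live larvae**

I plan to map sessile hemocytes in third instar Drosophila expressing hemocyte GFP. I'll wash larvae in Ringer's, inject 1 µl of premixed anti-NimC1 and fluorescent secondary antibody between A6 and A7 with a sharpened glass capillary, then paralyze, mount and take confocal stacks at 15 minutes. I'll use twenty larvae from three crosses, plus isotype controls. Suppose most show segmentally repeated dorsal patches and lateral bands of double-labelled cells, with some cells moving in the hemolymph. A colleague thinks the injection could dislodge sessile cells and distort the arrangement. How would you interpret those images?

Your colleague's concern has a physical basis. Injecting antibody to label cells in place is most familiar from vertebrates, where the dose is small relative to blood volume and resident cells are firmly anchored. A larva meets those conditions less well. One microlitre is comparable to its hemolymph volume, and sessile hemocytes can be released by mechanical disturbance. On the other hand, its open circulation gives antibody direct access, and the cells sit in sheltered pockets between epidermis and muscle, where they withstand the pressure changes of ordinary crawling.

The question is whether disturbance could produce what you see. Dislodging cells would thin or erase patches, and wounding would gather cells around the puncture. Neither would create repeated dorsal patches and lateral bands in distant segments. Released cells can return to their pockets, but substantial recovery takes roughly half an hour to an hour, so wholesale stripping and rebuilding within 15 minutes is unlikely. Some loss is plausible, but it would affect cell counts much more than the layout. Moving cells are not evidence of damage in themselves, because a circulating population is normal.

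Nonspecific uptake of antibody complexes by these phagocytes could also give double labelling. Surface rims that are absent from the isotype controls would dispose of that concern, and GFP establishes the cells' positions independently.

I would read the images as showing the native segmental arrangement of the sessile compartment, with the double-labelled cells being NimC1-positive plasmatocytes and the moving cells being circulating hemocytes. Treat any accumulation or gap near A6–A7 as possibly caused by the wound. If you also want absolute patch counts or a sessile-to-circulating ratio, compare GFP in uninjected siblings mounted the same way. The map itself stands.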